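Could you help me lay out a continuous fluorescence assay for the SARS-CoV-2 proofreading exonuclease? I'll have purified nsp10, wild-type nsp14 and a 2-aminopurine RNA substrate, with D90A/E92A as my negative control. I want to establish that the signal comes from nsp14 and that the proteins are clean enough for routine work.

Treat D90A/E92A as a sample, because a rise needn't mean dirty protein. Results vary by laboratory: a slow 2-aminopurine signal requiring nsp10 occurs in one preparation or more, while FRET and gels elsewhere show nothing detectable.

Purify the subunits separately. Compare each alone, both complexes and a protein-free blank at matched concentrations, recording well after wild type finishes. Repurify any subunit that alone rivals the mutant mixture's rise. If only the pair responds, test for carryover with new mutant from equipment never exposed to wild type. Adopt it as your negative control only if its mixture follows the blank.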